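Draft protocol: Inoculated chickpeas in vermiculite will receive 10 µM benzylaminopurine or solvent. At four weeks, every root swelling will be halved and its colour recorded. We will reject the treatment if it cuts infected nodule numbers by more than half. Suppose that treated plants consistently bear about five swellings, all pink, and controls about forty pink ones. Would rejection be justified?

Comments: One sign defines infection under a new treatment, so anything sharing that sign will inflate the count. This cytokinin can indeed produce pink pseudonodules without rhizobia, and establishing which swellings are infected would take stained sections.

For that error to change the decision, however, it would have to create the shortfall, and it can only shrink it. Treated plants have at most five infected nodules, while colour remains a sound guide in the controls.

1. Halve and score as drafted.
2. Report at most five infected nodules per treated plant, against about forty.
3. Reject the treatment on that result.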